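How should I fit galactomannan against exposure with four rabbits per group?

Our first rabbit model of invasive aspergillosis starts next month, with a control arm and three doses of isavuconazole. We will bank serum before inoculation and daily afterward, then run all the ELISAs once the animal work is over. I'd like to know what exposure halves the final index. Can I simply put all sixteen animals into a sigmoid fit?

That fit could understate the drug's effect and give too high a target. Some rabbits have a high index before they are infected and keep it throughout, which the curve treats as failure. Subtracting baseline is unreliable, since the background can conceal real change. Dropping them afterward hurts too: if a third were affected, each group of four would have about a 40% chance of ending with two or fewer.

So run the baseline ELISAs while you can still change rabbits. Test before catheter surgery against a prespecified limit (0.5 is the starting point), redraw positives, and replace those that persist. Test again in the 24 hours before inoculation, and wait for the numbers before randomizing. Bank only the later sera.

You will screen about 16/(1 − p) animals if a fraction p fails. There is little evidence on p, so measure it in your first batch before buying many spares.

Then fit E = E0 − Emax × X^H/(X50^H + X^H). E0 is the control response, Emax the largest reduction, X exposure, X50 the half-maximal exposure, and H the slope. Solve for E = E0/2.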